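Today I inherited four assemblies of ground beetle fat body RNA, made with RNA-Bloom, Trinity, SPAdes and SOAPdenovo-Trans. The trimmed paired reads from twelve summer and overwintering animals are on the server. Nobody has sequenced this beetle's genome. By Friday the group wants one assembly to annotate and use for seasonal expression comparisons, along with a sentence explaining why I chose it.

I am tempted to sort by RSEM-EVAL, but that would amount to voting for completeness in advance. Its size penalty does not reliably stop bloated or misassembled entries. Sorting by TransRate would be a vote for tidiness, even with genes left in pieces. They could give me nearly opposite orders. Not every lab sees that, so I will find out by running both on the same reads, with a 200-base floor throughout.

I also need evidence beyond those scores. I will tabulate single-copy, duplicated, fragmented and missing BUSCOs, plus TransRate's uncovered bases. Then I will count known insect proteins recovered nearly whole in one contig, since pooling contigs would hide breaks.

Anything plainly fragmented or incomplete goes. Among the rest with similar recovery, I will prefer the least duplication, judged between candidates because real isoforms contribute too. If only bloated assemblies remain, I will cluster them and confirm that duplicates fall while complete genes survive, even if RSEM-EVAL worsens. Friday's note will give both scores and the compromise I made.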